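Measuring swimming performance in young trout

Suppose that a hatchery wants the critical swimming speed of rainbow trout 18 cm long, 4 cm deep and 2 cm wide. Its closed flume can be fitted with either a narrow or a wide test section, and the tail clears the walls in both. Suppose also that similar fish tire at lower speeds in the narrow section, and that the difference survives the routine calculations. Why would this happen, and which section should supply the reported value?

Measured performance can depend on blockage, the fraction of the section's cross-sectional area filled by the fish. In 16 cm grass carp swimming in square sections narrowed by inserts, critical speed is nearly a quarter lower at 9% blockage than at 2%. This happens within the conventional 10% limit and with a width twice the tail's sweep. The Bell–Terhune correction removes only about a fifth of the difference. These amounts belong to grass carp, so they should not be used to adjust trout results.

The cause has not been settled. Close walls may speed the water around the body and hamper the tail. Another possibility, so far untested, is that inserts make the flow turbulent or uneven.

To obtain an absolute value, proceed as follows.

1. Estimate body area as π × depth × width / 4. For these trout it is about 6.3 cm².
2. Divide by 0.02. The result, about 315 cm², calls for a section 18 cm square. Some bias may remain at this size, but it is the working reference.
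3. Provide six body lengths, here 108 cm, and straightened, even flow. Expect to pump nearly five times as much water as a 9% section needs at the same speed.

Where routine trials must use something smaller, validate it first.

1. Begin below 5% as a precaution, for example with a 12 cm square.
2. Compare it with the 2% section. Two tight sections can agree while both read low, as 9% and 15% do in grass carp.
3. Make both six body lengths long, since short sections could depress both results, and calibrate each separately.
4. Assign size-matched trout at random, using the same temperature and protocol.
5. Calculate the difference in corrected speed and its confidence interval. This reveals whether a gap exists without explaining it.

Keep the smaller section and its correction for trout of this size if the interval excludes every gap of practical importance. Test more fish if the answer is unclear. Where the smaller section is clearly slower, as supposed here, report speeds measured at about 2%.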